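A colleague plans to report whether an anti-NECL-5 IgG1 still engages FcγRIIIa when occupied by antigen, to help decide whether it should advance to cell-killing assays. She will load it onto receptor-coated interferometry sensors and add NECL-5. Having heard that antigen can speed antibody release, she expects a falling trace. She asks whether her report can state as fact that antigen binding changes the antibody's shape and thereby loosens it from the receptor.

She cannot. Antigen does weaken retention in affected pairs, but a shape change is only one possible cause, and physical obstruction of Fc binding is another.

She can establish release itself, which buffer subtraction leaves uncorrected. She should compare equally loaded sensors for 5–10 minutes in her highest NECL-5 concentration, unrelated protein and buffer, alongside unrelated antibody in NECL-5. A faster raw decline unique to the matching pair, dropping below the buffer trace, confirms it. With that result, she should write that antigen accelerates release from the sensor and leave the mechanism open.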